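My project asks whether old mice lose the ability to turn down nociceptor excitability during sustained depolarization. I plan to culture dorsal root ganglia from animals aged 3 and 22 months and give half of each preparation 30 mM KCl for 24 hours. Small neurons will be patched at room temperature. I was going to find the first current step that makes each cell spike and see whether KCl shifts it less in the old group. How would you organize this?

I would change the readout first. In small mouse neurons, KCl more often than not leaves step rheobase without a clear shift, so you could see nothing at either age and learn little about ageing. The adaptation shows as a higher ramp rheobase and weaker firing during large steps. Whether old neurons share that pattern is what you will be testing.

First, record soon after washout, alternating treated and untreated coverslips from each animal. Do not leave washed cultures until tomorrow, because a day in normal medium reverses the rise.

Second, set every neuron to −60 mV and apply both ramps and steps lasting 1 s. Advance in 10 pA increments as far as 1 nA, and record the rheobase for each waveform.

Third, count spikes at one, two, three and four times the neuron's own step rheobase. Look for the treatment effect at three and four times. Save the actual currents too, since cells with different thresholds will receive different amounts.

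Fourth, log every ramp failure and check that the cell still fires to a step. This deserves particular attention in your study. Around half of treated cells can be expected to fail on ramps, and it would be easy to dismiss an old, silent neuron as unhealthy. Discarding such cells more readily in the old group could create the very weakening you are looking for. Report the failure fraction for all four groups.

Fifth, analyze ramp rheobase twice, with failures given 1 nA and with responders only. The magnitude in the first analysis is tied to that ceiling, so use the same one at both ages.

Finally, test the interaction between age and treatment, allowing for cells that come from the same mouse. Base your answer about ageing on how far KCl moves the ramp measures and strong-step counts from each age's own controls.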